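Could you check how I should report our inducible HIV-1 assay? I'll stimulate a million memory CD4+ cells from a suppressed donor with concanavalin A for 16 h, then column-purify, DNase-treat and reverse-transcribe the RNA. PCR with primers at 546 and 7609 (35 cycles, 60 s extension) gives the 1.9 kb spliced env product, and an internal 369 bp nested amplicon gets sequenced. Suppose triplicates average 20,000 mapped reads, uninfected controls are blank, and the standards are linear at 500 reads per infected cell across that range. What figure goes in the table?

The arithmetic is 20,000 reads divided by 500 reads per cell, or 40 cells. If that figure were wrong despite clean controls, the obvious suspect would be proviral DNA. Uninfected cells contain none, so their blank result cannot exclude it, and the inner 369 bp amplicon would look the same whether it came from DNA or RNA. A million donor cells might carry roughly a thousand proviruses, enough to matter if they amplified efficiently.

Several steps stand in the way. Column purification and DNase should remove nearly all the DNA. On an intact provirus, the outer primers are about 7 kb apart, which a 60 s extension will copy very poorly, while the 1.9 kb spliced product is amplified for 35 cycles. Any surviving DNA carried directly into the nested reaction would be swamped by that product.

Internally deleted proviruses are the better candidate, since some bring the primers closer together. They would still have to retain both outer sites and the inner amplicon, and survive the cleanup. Even a generous 1% survival would leave roughly ten proviruses, only a fraction with a suitable deletion, against induced cells that each contain many transcripts. Appreciable inflation is therefore unlikely, and a donor sample without reverse transcriptase would confirm this cheaply.

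The other point the controls cannot see is whether a reactivated donor cell makes as much env RNA as a cell in the standards. It may not, which is a reason to state the unit as cell equivalents. The calibration itself is sound, since the reading lies within the linear range.

The table should give about 40 cell equivalents with inducible spliced env RNA per million memory CD4+ cells, with the spread of the triplicates. A footnote should state the 16 h concanavalin A stimulation and the conversion of 500 reads per cell. The figure describes cells expressing env RNA under these conditions and does not establish how many carry replication-competent virus.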